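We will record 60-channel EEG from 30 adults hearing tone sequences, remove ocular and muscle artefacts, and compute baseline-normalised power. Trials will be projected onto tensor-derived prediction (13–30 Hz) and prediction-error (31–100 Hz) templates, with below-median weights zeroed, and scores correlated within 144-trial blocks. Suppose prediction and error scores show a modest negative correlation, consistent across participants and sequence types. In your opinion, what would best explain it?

The signal begins as cortical activity mixed with eye, muscle and electrode noise. Cleaning leaves some muscle activity behind, but this generally raises beta and gamma power together. Baseline normalisation likewise passes any shared broadband fluctuation into both bands in the same direction. These effects would tend to weaken a negative correlation, so they are poor explanations for one.

Power is then projected onto the templates. If these shared features and were fitted competitively, signal assigned to one could be lost from the other, manufacturing a trade-off. Here they occupy separate frequency bands. Zeroing below-median weights discards features without transferring them or forcing the scores to a fixed sum, and spectral leakage around 30 Hz would again contribute positively.

Finally, scores are correlated within blocks, which removes differences between block averages but retains trial-to-trial variation. An unexpected tone or a moment of greater attention could lower beta and raise gamma without either driving the other. That could contribute appreciably to a modest correlation, although it would still reflect neural activity. Checking within tone type and adjusting for trial position would help size that contribution.

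The best explanation is a real inverse relationship between the beta and gamma processes: trials with stronger prediction-related activity have weaker error-related activity. This fits predictive coding, and the described processing is unlikely to have created it. The correlation alone does not establish whether predictions suppress errors, errors weaken predictions, or both follow a common influence.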